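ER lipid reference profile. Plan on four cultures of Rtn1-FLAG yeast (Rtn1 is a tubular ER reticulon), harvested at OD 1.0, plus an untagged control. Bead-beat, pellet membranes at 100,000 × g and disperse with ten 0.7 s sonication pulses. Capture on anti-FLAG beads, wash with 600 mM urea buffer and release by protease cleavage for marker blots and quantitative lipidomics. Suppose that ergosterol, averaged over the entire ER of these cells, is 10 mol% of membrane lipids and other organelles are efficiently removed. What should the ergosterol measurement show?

Sonication breaks the ER into small vesicles, and the beads collect those carrying Rtn1, so capture favours tubules and sheet edges. Could these have unusual sterol levels? That would require strong segregation within a continuous, fluid membrane where ergosterol diffuses quickly. Curvature alone sorts lipids only weakly, and Rtn1-bearing membrane is a large part of yeast ER, so any bias should be small. The urea wash removes loosely attached proteins and membranes without extracting sterol, and sterol-rich plasma membrane is efficiently excluded here.

Ergosterol should therefore measure close to 10 mol% across the four cultures, with negligible lipid recovered from the untagged control.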